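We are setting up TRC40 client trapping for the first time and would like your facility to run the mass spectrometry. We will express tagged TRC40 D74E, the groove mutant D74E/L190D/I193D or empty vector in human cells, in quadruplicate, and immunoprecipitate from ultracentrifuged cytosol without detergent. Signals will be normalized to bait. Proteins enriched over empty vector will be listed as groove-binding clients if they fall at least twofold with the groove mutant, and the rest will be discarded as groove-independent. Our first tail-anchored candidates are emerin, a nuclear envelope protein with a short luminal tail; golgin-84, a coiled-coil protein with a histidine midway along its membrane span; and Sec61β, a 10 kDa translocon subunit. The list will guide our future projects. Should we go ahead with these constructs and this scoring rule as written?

Should the trap itself work? I think so. D74E impairs ATP hydrolysis and client release, ultracentrifugation removes membranes, and omitting detergent preserves hydrophobic binding.

Could unequal expression mislead me? Bait normalization largely handles that between the two mutants, although empty vector has no bait and must be compared on equal input.

Do the candidates' features rule them out? I don't see why. Emerin's short tail is compatible with tail anchoring, golgin-84's histidine doesn't abolish its hydrophobic span, and Sec61β, though small, yields detectable peptides.

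Does a client have to fall twofold with the groove mutant? Here I hesitate. Two aspartates alter one part of a long hydrophobic surface, and nothing stated shows that they abolish binding for every client. Some membrane spans might shift position or tolerate the charges, and golgin-84's histidine could conceivably help it do so. Because D74E slows release, even weakened binding might still give nearly full recovery. A real client would then be discarded as groove-independent.

Would a clear drop in Sec61β reassure me? Only about Sec61β. It could behave perfectly while a different membrane span stays bound. Conversely, a protein could fall because it travels with a client or prefers a conformation that the mutations disturb.

So would I go ahead? Yes with the constructs, but I would change the scoring rule. I'd call enriched proteins that fall twofold groove-sensitive candidates, and keep the remainder as unresolved, especially those with a C-terminal membrane span. Before excluding any of those from future projects, I'd test whether its binding to D74E survives deletion of that span. I expect many tail-anchored clients to fall and some possibly to persist. I can't predict which, but I'm confident that persistence alone would not establish groove independence.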